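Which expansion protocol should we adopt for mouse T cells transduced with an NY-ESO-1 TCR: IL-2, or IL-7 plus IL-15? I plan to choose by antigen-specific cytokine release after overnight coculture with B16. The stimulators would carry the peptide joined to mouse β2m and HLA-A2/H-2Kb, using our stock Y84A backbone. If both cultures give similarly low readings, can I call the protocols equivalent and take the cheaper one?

Calling them equivalent could mistake a failure of stimulation for a tie. On B16, NY-ESO-1 hybrid trimers built from mouse β2m with Y84A or a disulfide trap produce no response in T cells that readily kill peptide-pulsed targets. Two cultures of very different quality could both read as background.

Is that because the trimers are poorly expressed? Possibly, or mouse β2m or the altered groove may upset the complex. The explanation hasn't been determined, and you don't need it to fix the assay. Use the whole of the design that does trigger cytokine release.

1. Begin the reading frame with the human β2m leader and the epitope. Follow with a cysteine-free glycine-serine linker of 15 residues, mature human β2m, a glycine-serine linker of 20 residues and the membrane-anchored heavy chain.

2. Use HLA-A2 α1 and α2 with the H-2Kb α3 domain, which engages mouse CD8. Restore tyrosine at mature position 84 and make the H74L substitution.

3. Stain the new B16 stimulators for human β2m. Treat this as an expression check, and establish recognition by coculture.

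4. Test each T-cell culture on a matched irrelevant-epitope trimer too, so that each has its own background. If you later compare receptors as well, add a nearly nonbinding TCR, because even poor ones can give some signal on the working trimer.

5. If readings stay low, run a killing assay before blaming the TCR or either protocol. Split each culture between trimer cells and B16 expressing the untethered hybrid, both pretreated with IFN-γ. Pulse the latter with 10 µM NY-ESO-1 C9A peptide and plate two T cells per target. Specific killing of just the pulsed targets points to your construct.

With recognition confirmed, compare the protocols by cytokine release above their own backgrounds and choose on that basis.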